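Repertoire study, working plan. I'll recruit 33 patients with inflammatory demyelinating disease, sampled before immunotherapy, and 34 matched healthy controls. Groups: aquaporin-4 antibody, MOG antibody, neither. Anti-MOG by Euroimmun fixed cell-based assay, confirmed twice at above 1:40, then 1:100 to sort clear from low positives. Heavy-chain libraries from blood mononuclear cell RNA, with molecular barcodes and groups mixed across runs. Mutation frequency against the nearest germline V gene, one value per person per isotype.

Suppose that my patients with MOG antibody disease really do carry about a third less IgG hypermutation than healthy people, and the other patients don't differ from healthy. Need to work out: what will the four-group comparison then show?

The comparison depends on the MOG group really having MOG antibody disease. Fixation can alter the antigen and give false positives, and any wrongly included patients would have normal hypermutation, pulling that group's mean towards healthy.

To hide a one-third deficit, though, a large share of the group would have to be wrong. False positives cluster at low titres and matter most when testing people unlikely to have the disease. These patients all have inflammatory demyelination, must test positive twice above 1:40, and are graded again at 1:100. Even if one in five were misassigned, the observed deficit would only shrink from 33% to about 27%. An occasional missed case would likewise lower the double-negative mean only slightly. The assay is good enough for this comparison.

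For rough scale, if healthy IgG carries about 7% V-gene mutation, the MOG group should sit near 4.7%. Assuming a between-person standard deviation of about one percentage point and around ten MOG patients against 34 controls, that gap is roughly six standard errors. Sampling before treatment and mixing groups across runs keep drug and batch effects out of it.

The four-group test on per-person IgG values should therefore show a clear difference, driven by the MOG group sitting about a third below healthy controls and below both other patient groups. The aquaporin-4 and double-negative groups should overlap with healthy.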